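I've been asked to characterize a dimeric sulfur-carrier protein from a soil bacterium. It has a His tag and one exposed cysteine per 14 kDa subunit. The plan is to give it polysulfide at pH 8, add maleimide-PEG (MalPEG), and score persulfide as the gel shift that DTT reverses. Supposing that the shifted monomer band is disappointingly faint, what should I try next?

I'm tempted to label harder. But I would only ever be seeing the protein after a second chemical treatment, and conditions chosen for one reaction can drive others in a fragile molecule. Optimizing the band could mean manufacturing it. I remember that hydrogenating a nitro group on a phenolic morphinan in hydrochloric acid can also chlorinate the molecule, by an unknown route. Nobody intends that step to do anything except reduce.

My supposedly single-purpose step is labeling, and the vulnerable structure would be a sulfur chain joining two subunits. Polysulfide-treated repressor variants can be entirely covalent dimer yet emerge from MalPEG as DTT-reversible PEGylated monomer, probably through cleavage of such a bridge. For my carrier that's only a suspicion, but if it holds, I'd be counting crosslinks as free persulfide.

Before changing any dose, I'll split one treated sample three ways: no label, 2 mM MalPEG, and MalPEG followed by excess DTT. All go unboiled onto one non-reducing SDS gel. If dimer in the first lane gives way to shifted monomer in the second, I'll infer probable cleavage during labeling. I'll cite the reversible shift as support for sulfur incorporation, and establish the prior form from the unlabeled lane.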